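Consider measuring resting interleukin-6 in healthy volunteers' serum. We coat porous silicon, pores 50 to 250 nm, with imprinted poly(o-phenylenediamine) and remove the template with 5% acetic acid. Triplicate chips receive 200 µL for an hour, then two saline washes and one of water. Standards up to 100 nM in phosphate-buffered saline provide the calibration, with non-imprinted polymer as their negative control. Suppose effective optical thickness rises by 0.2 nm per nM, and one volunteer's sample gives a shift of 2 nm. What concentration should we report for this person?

An imprinted porous silicon chip responds when material replaces the fluid in its pores and raises the layer's refractive index. The imprinted cavities favour interleukin-6, but the optical measurement cannot identify what has bound. Any protein left after washing adds to the shift, so we can use a buffer calibration only if the target supplies most of the sample's signal.

Dividing 2 nm by 0.2 nm per nM gives 10 nM. For a protein of about 21 kDa, that is roughly 210 ng/mL. Resting interleukin-6 in healthy people is usually a few picograms per millilitre, around 0.0001 nM, so our result would be about a hundred thousand times too high and in the range of severe septic shock. A normal concentration would shift the optical thickness by roughly 0.00002 nm, far below anything we could resolve.

Serum, meanwhile, contains about 70 mg/mL of protein, and albumin and immunoglobulins readily enter pores of this size. Our 200 µL carries about 14 mg of protein, compared with the roughly 40 ng of interleukin-6 in the same volume of a 10 nM standard. Retaining just a few parts per million of it could account for the whole shift, and three washes cannot be expected to prevent that. Triplicates would reproduce the background, and non-imprinted chips tested with buffer standards tell us nothing about it. Running serum on those chips could demonstrate the fouling, but subtracting it would not recover so tiny a signal.

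We should therefore report no concentration from this measurement. The 2 nm shift almost certainly reflects other serum components, and resting interleukin-6 lies far below the chip's working range. To obtain this person's value, we need a high-sensitivity immunoassay validated for serum, with a quantification limit below about 1 pg/mL.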